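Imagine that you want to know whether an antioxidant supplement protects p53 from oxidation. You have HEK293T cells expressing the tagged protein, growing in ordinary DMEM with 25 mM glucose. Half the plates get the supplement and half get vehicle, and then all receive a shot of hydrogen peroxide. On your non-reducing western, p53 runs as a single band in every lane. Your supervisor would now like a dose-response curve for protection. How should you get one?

Raise the cells in low glucose, and keep them in low glucose when you add the peroxide. You can only measure protection if the vehicle plates have something to protect against, and at 25 mM glucose, peroxide gives next to no disulfide-linked p53. Grow the same cells at 5.6 mM and you can expect roughly the signal that the thiol oxidant diamide gives.

Why should sugar matter? Cells use it to make NADPH, which powers thioredoxin and glutathione recycling, so well-fed cells may break these bonds as fast as they appear. Some of you will suspect that serum or pyruvate is consuming the peroxide. Yet dosing those cells in PBS still leaves the lane empty. You have to change how they were grown.

So make up low-glucose DMEM with 10% fetal bovine serum and 2 mM glutamine. Nobody has settled how long adaptation takes, so compare one night with several days. Keep high-glucose plates beside them, and leave some of each untreated, in case less sugar causes oxidation by itself.

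Now titrate your peroxide, with about 200 µM diamide as the positive control. Collect early, because diamide's complexes crest at around a quarter of an hour and largely fade by the hour. Before lysis, cap the free thiols with 100 mM N-ethylmaleimide in PBS, five minutes at 37°C, and put 100 mM iodoacetamide in the lysis buffer. Immunoprecipitate, since little of the protein may be oxidized. Then look for sharp, heavy bands that vanish when you reduce the sample.

Still nothing with peroxide? Verify exposure with phospho-CHK2, then try glucose oxidase, which gives a weaker signal than diamide, or auranofin, which gives a different pattern.

Bear in mind that the NADPH explanation is untested and the evidence is confined to overexpressed p53 in one line. Your paired media are your check. Once the vehicle plates respond, titrate the supplement.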